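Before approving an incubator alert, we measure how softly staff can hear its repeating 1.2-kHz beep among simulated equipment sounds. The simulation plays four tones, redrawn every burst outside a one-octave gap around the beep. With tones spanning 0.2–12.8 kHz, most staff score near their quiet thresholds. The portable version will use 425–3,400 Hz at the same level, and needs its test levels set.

1. Provide about 20 dB of extra range. Density predicts only 4 dB, but random tones confined around the beep can keep it from standing out, especially for staff who previously did well.
2. Measure threshold with all four tones within a third of an octave of the beep, preserving level and timing. Start above this value, because masking may reach it despite the gap.
3. Alternate both versions in the same people and compare thresholds relative to quiet, because 20 dB is a tentative figure that needs local confirmation.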